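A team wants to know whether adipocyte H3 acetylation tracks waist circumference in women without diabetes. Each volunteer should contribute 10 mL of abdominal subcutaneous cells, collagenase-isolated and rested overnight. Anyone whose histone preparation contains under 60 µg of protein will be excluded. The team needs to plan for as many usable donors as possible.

Whole adipocytes extracted in acid yield two to three times more protein than cushion-purified nuclei.

**Why does that affect enrollment?** Expect around 100 µg directly, whereas nuclear preparations could miss the cutoff.

**Is the extract useful?** Yes. It stains as roughly two-thirds histone and retains essentially all H3 and most H2B.

**What should the team do?** Homogenize cells in 0.33 M sulfuric acid, spin gently and remove the oil. Rotate the remainder cold for two hours, ultracentrifuge, and precipitate the supernatant with 25% trichloroacetic acid. Use this for every volunteer.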